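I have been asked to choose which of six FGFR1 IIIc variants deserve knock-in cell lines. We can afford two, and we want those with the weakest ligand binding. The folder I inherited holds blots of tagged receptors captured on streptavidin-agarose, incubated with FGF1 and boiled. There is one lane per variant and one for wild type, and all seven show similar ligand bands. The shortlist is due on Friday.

I cannot rank anything yet. FGF1 can bind this resin directly, which could hide the very defects I am selecting for. That behavior is thinly documented, so I will check it on our beads without receptor.

For the shortlist, I will repeat the assay with 5 µg FGF2 per sample, despite its greater positive charge, washing in buffer with 0.3% Nonidet P-40 and then PBS. Empty beads will receive identical treatment. Provided their band is much fainter than wild type's, I will subtract it, divide by captured receptor and rank those values.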